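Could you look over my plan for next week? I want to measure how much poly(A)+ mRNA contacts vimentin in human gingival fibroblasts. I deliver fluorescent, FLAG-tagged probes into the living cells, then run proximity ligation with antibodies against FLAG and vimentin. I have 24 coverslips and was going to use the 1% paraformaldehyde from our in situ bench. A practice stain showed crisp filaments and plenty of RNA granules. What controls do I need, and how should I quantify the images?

The most useful change is the fixative. Your probes have already hybridized when you fix, so choose it to suit vimentin. Paraformaldehyde can undercount these contacts, even in cytoskeletal buffer, whereas methanol followed by acetone gives more ligation signal without detectable probe loss. Your practice stain could look equally crisp either way.

Let the cells recover in growth medium for 15 minutes after delivery. Apply methanol for 10 minutes and acetone for 2 minutes, conventionally undiluted at −20 °C, then wash three times in PBS. Titrate the antibodies, starting two- to twentyfold more dilute than for staining.

The evidence across antibodies and cell types is thin, so run paraformaldehyde alongside, image about 30 cells each, and repeat. From whole-cell stacks, calculate puncta divided by probe volume and the percentage of probe volume overlapping ligation signal.

Under each fixative, untagged probes should give about 0.2% overlap or less, and pretreatment with 6 mM acrylamide for 4 hours should nearly abolish the signal. Keep whichever fixative gives the most specific ligation signal while preserving probe volume and filaments.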